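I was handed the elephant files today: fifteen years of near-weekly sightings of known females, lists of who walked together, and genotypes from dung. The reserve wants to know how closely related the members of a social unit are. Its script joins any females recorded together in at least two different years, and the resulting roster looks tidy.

I need to inspect association one year at a time before trusting this roster. The script never forgets a link, so slowly uniting families would look as though they had always belonged together. I'll calculate annual half-weight indices (twice the shared days over both females' summed sighting days) and track subsets wherever modularity tops about 0.3. A lasting shift from living apart to nearly always together means I retain both original units and note when they joined. Mere coming and going means one unit with labelled modules. That boundary is unvalidated, so I'll estimate relatedness under both groupings.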